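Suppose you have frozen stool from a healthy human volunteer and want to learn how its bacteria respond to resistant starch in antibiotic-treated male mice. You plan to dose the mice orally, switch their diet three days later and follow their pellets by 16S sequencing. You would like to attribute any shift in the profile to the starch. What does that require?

A change between two pellets combines the diet's effect, donor organisms still establishing and native organisms returning. To isolate the first, you need to know what the other two do without starch. Total load cannot tell you, because it rebounds even without a transfer.

Three days is a doubtful allowance. In young female Jackson mice gavaged with Taconic material, stool takes about a week to resemble the donors', and gavage between some mouse colonies fails outright.

It follows that you should first track a few recipients for four weeks, using your intended stock, dosing and housing. Include day three and any later candidate day for the switch. Compare their donor-specific and native 16S variants with the volunteer's sample and untreated mice. Provisionally allow at least a week before starch.

Is that wait sure to be enough? No. You can rely on composition to reveal what load conceals, but the one-week schedule isn't established for males, human donors or stored material, so here it is only a starting point to test. Set the diet date from your pilot.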